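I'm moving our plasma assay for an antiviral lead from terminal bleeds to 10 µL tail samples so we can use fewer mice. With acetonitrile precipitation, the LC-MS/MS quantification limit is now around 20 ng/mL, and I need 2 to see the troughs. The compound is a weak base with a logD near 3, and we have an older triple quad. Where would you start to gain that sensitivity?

I'd start by replacing precipitation with a small liquid-liquid extraction, which suits a lipophilic base and lets you inject much more of the sample. Add internal standard and 50 µL of dilute ammonium hydroxide, extract with 500 µL of MTBE, dry, and reconstitute in 30 µL of 20 to 30% acetonitrile with 0.1% formic acid. Injecting 15 µL could give you most of the tenfold gain.

Next, use a 2.1 mm C18 column at about 0.3 mL/min, retune the source at that flow, and monitor fewer transitions with longer dwell times.

Compare blank extract spiked afterward with neat standard. A weaker signal means suppression, so try mixed-mode cation exchange. Use low-binding tubes and check carryover. If you're still short, pool trough samples across mice and concentrate them.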